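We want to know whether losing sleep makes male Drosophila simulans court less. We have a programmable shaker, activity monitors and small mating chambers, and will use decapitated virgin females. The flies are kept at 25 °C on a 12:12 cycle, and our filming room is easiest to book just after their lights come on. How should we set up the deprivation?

Your booking could end up fixing both how long the treatment runs and when its effect is read. Wherever behaviour follows a daily rhythm, a moderate effect may show at one hour and be missed at another. Here the convenient choice would be one night of shaking and a dawn test, which might wrongly persuade you that this species is unaffected.

My suspicion comes from D. melanogaster. With lights-on at ZT0, males shaken over ZT12-ZT0 court nearly normally, those shaken over ZT16-ZT4 court less, and those shaken for sixteen hours are severely impaired. Masking by dawn arousal is an untested explanation, and your species may differ.

To find out, cross 12-hour and 16-hour windows with end times of ZT0 and ZT4, shaking for 15 seconds per minute. Start a ten-minute assay half an hour after stopping, with undisturbed controls at both times. Also run ZT20-ZT4 at 30 seconds per minute, which matches ZT12-ZT4 in total shaking and finishing time. If prolonged sleep loss matters more than the jolting, these males should court much more than the sixteen-hour group.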